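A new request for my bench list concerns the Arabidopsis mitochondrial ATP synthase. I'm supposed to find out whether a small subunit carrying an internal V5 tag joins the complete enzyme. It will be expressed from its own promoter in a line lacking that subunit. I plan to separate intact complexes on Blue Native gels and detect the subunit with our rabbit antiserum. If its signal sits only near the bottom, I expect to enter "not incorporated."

What stands out is that my entry would depend on one antibody failing to show a native band. In the bacterial channel P66, overproduced with c-Myc insertions, antiserum detects only a smaller form of one mutant although anti-tag finds the full complex. Anti-tag, for its part, misses the C-terminally tagged version. A plant subunit at normal expression is well outside that evidence, but the same behaviour would make my entry false.

So I'll confirm that the subunit reaches mitochondrial membranes and is solubilized, then blot each extract twice, once with antiserum and once with anti-V5. Both blots need the null line and untagged wild type with a comparable amount of subunit. I'll assay ATP synthesis separately in all three lines, without treating activity as proof of incorporation.

Specific signal at the complete enzyme with either antibody means some incorporation. If both show only small forms while the wild-type subunit is fully incorporated, I'll enter "incorporation or stability probably impaired." For anything less clear, I'll list what each antibody saw.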